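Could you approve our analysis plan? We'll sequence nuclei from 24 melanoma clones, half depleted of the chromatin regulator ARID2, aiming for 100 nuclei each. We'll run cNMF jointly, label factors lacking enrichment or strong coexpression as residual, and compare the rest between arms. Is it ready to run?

Your residual label is assigned on appearance alone. Rules modeled on typical signals erase unusual ones, as when a protein search allowing two uncut sites never considers the long peptides from a hurried digest. Your coexpression requirement could similarly hide nuclei that each respond differently, understating heterogeneity. I only suspect this, from ARID1A in pancreatic lines.

Add a step, because an incoherent factor can represent variability without a common state. For any that rises with depletion, measure similarity among its top 5% of nuclei and its correlation with within-clone dispersion. Refit on 30 gene-wise shuffles. A variability axis should show lower similarity and higher correlation than those nulls, even at matched depth. Seek corroboration from ATAC entropy, and don't demand identical genes in replicates.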